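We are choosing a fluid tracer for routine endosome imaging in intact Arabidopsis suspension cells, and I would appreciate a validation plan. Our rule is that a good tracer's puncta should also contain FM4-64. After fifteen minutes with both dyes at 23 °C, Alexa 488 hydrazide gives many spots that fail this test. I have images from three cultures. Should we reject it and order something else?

Dyes added to a walled cell together do not necessarily reach its membrane together. A warm pulse can therefore fail a good tracer, because real endosomes may form before enough FM4-64 gets through. I would retest it as follows.

1. Cool the cells in their medium for ten minutes.
2. Most importantly, incubate with both dyes on ice for 45 minutes, so diffusion continues while uptake is suspended. Start with 2 mM hydrazide and 10 µM FM4-64.
3. Give a ten-minute ice-cold wash, and inspect an aliquot to ensure that nothing has been internalised.
4. Return the rest to room temperature for 40 minutes. Match that chase in a warm-pulsed sample.
5. Score each cell as spots with both dyes over all hydrazide spots.

Keep the tracer if the mismatch largely goes away. Otherwise, try longer cold incubations until the score plateaus, and examine channel sensitivity before rejecting it. These settings are borrowed from Chara, where wall retention is likely but unproven, so establish your own timing and check that streaming and uptake resume after chilling.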